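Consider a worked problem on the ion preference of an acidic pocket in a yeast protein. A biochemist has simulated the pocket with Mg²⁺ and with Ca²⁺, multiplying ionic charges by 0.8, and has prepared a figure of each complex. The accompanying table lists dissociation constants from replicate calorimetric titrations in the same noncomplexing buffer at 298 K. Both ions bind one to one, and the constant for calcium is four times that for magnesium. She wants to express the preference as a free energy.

The usual approach is to subtract the two binding free energies, and its weakness is that any error affecting just one ion passes straight into the answer. That matters when both energies come from simulations scaled by 0.8, which can underbind calcium at a carboxylate and create a magnesium preference of about 3 kJ/mol. Such calculations require each ion to be calibrated against acetate.

Here, however, the constants come from calorimetry. The simulations supplied only the pictures, so their charges cannot have influenced the table. Ordinary subtraction is correct.

For each ion, write ΔG° = RT ln(Kd/c°), where Kd is the dissociation constant and c° is 1 mol/L. The difference is then ΔG°(Mg) − ΔG°(Ca) = RT ln[Kd(Mg)/Kd(Ca)]. With RT equal to 2.48 kJ/mol and a ratio of one quarter, this gives −3.4 kJ/mol.

The biochemist should propagate the uncertainty from her replicate titrations and report that the protein favors magnesium by about 3.4 kJ/mol in that buffer at that temperature.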